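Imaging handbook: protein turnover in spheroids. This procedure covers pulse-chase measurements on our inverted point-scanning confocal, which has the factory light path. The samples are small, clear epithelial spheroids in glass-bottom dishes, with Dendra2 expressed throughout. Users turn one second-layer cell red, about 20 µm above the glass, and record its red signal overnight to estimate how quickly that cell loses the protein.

1. Leave 405 nm off, because it also converts overlying and underlying cells.
2. Select the NA 1.30 objective, since lower apertures lengthen the converted zone.
3. Set 473 nm to 2–4 µW and 635 nm to 1–2 mW at the sample. Together they drive primed conversion, confined to roughly 4–8 µm axially without additional optics.
4. Scan a 4–5 µm circle inside the cell with both lasers simultaneously, for up to a minute. Use about 2 µs per pixel, because slower scanning weakens confinement.
5. Inspect side views, because selectivity needs confirming in spheroids.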